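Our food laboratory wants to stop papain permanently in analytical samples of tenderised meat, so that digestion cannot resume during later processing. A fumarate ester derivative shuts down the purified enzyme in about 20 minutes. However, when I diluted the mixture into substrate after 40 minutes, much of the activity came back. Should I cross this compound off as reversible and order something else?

Test a longer exposure first. Mild Michael acceptors can block an enzyme quickly yet take hours to attach permanently, so rapid shutdown cannot set your incubation time.

Incubate papain with excess compound for about 1 and 12 hours, ageing a solvent control alongside each to account for spontaneous activity loss. Confirm that the older control remains usefully active. Dilute 100-fold into substrate and express each final rate as a fraction of its control. If that fraction sinks towards zero overnight, provisionally conclude slow irreversible inactivation. Call it reversible over those hours only if recovery stays substantial and steady.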